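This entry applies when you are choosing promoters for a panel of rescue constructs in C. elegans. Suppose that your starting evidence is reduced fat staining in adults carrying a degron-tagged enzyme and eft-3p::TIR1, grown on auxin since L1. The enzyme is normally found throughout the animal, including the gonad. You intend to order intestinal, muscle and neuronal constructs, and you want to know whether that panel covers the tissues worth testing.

1. Measure the enzyme in germ cells before ordering anything. Image treated and untreated animals at the dose, duration and age used for fat staining, or immunostain if the enzyme is not fluorescent. Prolonged auxin with this driver can deplete the germ line too, so an all-somatic panel could miss the relevant tissue. Labs report differing results, which is why your own strain must be examined.

2. Include tagged animals without TIR1, because the driver can remove some protein even without auxin.

3. Confirm somatic loss in the same worms. An intact germline signal means little if the treatment failed.

4. If germline signal is reduced or too faint to judge, run sun-1p::TIR1 and a single-tissue driver with identical exposure. Verify germline loss with the first and sparing with the second. This tests whether loss at either site is sufficient to lower fat.

5. Order the somatic panel if germline protein is preserved, or if another driver lowers fat while measurably sparing it. Otherwise, keep the germ line among your candidate tissues.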